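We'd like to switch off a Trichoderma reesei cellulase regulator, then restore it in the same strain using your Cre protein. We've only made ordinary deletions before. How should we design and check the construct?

I would insert a removable stop cassette into the native gene, just upstream of the start codon, because an ordinary deletion leaves Cre nothing to restore. Use a transcription terminator plus pyr4 between two loxP sites in the same orientation, with 1 to 1.5 kb homology arms, in a pyr4 mutant that ideally also lacks tku70. If your strain is prototrophic, use hph and screen for its loss.

The main design risk is the 34 bp loxP left afterwards. Make the arms meet about 7 bp upstream of a well-supported start codon, deleting nothing. The cassette then separates promoter from coding sequence, while the scar alone can be nearly harmless. Minimise cloning remnants and orient loxP so it adds no start codon. Avoid short introns, where the scar can impair function even with the splice signals intact, possibly because its hairpin hinders splicing. Results vary between genes, and the hairpin can also reduce translation from the 5′ UTR, so build a loxP-only allele alongside to confirm that the site is harmless. The second choice is a long, early intron if there is one, well clear of the splice sites and branch point. If neither position works, replace the coding region's 3′ portion with the marker and later restore it scarlessly by homologous recombination and FOA selection.

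Transform as usual, purify through single conidia twice, and confirm both junctions, absence of the wild-type allele and a single insertion. Check by RT-qPCR downstream of the cassette that the gene is really off. If it is an activator such as xyr1, maintain the strain on glucose.

For restoration, test the Cre on your donor plasmid in vitro, then add it to protoplasts with PEG. Delivery is the uncertain step, so run a dose series with a no-Cre control. Regenerate without selection, then plate on about 1.5 g/l FOA with 10 mM uridine. If protein delivery fails, express Cre transiently from a plasmid. Purify again and sequence the junction, since FOA also selects pyr4 point mutants.

Finally, compare the parent, the off strain and three restored isolates on cellulose or lactose, measuring regulator transcript (and splicing, if you used an intron), cbh1 transcript and secreted activity. Sample at several times, since partial restoration can show as a delay. Pregrow on glycerol so poor growth does not confound induction, and give all of them uridine, since the restored strains are auxotrophs again.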